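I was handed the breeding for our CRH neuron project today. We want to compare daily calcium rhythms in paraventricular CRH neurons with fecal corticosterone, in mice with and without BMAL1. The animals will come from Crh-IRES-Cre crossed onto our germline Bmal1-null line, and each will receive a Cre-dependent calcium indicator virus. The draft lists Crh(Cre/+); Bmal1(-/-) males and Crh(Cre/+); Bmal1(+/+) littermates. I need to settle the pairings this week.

Do I need a second Cre copy? That matters when Cre must excise floxed Bmal1, because one copy can leave the protein in CRH neurons and the hormone rhythm intact. Reports on that are mixed, so I would check any floxed cross by staining.

Our mutants, though, inherit two null alleles. They lack BMAL1 whatever Cre does, and Cre only switches on the indicator. I will keep it heterozygous, pair Crh(Cre/+); Bmal1(+/-) with Crh(+/+); Bmal1(+/-) mice, and compare the littermates as drafted, with routine histology for indicator expression.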